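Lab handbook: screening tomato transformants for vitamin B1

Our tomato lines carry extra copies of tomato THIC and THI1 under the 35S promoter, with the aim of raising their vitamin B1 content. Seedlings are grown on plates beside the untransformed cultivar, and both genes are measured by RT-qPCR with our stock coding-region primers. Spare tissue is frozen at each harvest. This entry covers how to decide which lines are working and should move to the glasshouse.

The usual screen keeps the lines with the most transcript, but it can reject productive plants because coding-region primers count native and introduced copies together. In Arabidopsis carrying both transgenes, both totals can stay near wild type while free thiamin rises more than tenfold, apparently because the native copies are turned down. Thiamin pyrophosphate (TPP) represses THIC through a riboswitch, and THI1 can also fall although it has none. This compensation is inferred from limited seedling evidence, so test whether it applies to tomato.

1. Keep lines with normal totals, because their transgenes may be active and their thiamin high.
2. Measure each transgene with primers for a transcribed region unique to the construct, alongside the totals. This is the decisive expression test. Confirm that wild type gives no signal.
3. Calibrate totals to wild type and transgene signals to a weak, confirmed overexpressor. The scales differ, so never subtract them. To check for repression, assay a native-only untranslated region.
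4. Take RNA and metabolite samples from the same plates at a fixed hour, so that daily rhythms do not distort comparisons.
5. Quantify free thiamin, thiamin monophosphate (TMP), TPP and the precursors HMP and HET by LC–MS/MS, because expression does not guarantee accumulation. Treat half of each extract with phosphatase. Treated minus untreated values give the phosphorylated pools.
6. Check recovery by confirming that the molar sum of thiamin, TMP and TPP matches thiamin after treatment. This is total B1.
7. Report free thiamin and total B1 separately. Where TPP dominates, a large rise in free thiamin changes the total much less, and falling TPP can cancel it.
8. Advance lines with active transgenes and improved vitamin content. Abundant HET with depleted HMP suggests inadequate pyrimidine supply. Suspect silencing when transgene transcript is absent and metabolites resemble wild type.
9. Assay the fruit later, because seedling gains may not carry over.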